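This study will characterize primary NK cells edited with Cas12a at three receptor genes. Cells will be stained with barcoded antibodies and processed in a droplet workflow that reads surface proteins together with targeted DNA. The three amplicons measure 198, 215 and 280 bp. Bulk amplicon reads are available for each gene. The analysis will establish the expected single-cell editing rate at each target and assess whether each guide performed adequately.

The natural first step would be to adopt each bulk rate as the benchmark after confirming that the primers flank the edits. That could wrongly condemn a good guide, because droplet assays can miss many deletions over about 40 bp in short amplicons, even with undamaged primer sites. We will proceed as follows.

1. For each gene, we will obtain the bulk edited fraction, E, and the proportion of edited reads with deletions over 40 bp, L.
2. We will subtract common deletion sizes from each amplicon and flag products under roughly 170 bp. Losing 55 bp would flag the two shorter amplicons.
3. Until a flagged amplicon is validated, its benchmark will be E × (1 − L). Thus, 80% editing with L = 0.35 would predict a readout of 52%, without implying poor cutting.
4. We will pilot both assays on one cell preparation, comparing allele rates and indel sizes by target. A shortfall restricted to long deletions will be treated as probable assay bias.

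These cutoffs have limited support, so the bulk benchmark will be restored wherever the pilot recovers long deletions.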